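A similarity cutoff decides whether a genome search reports the gene ail. In Yersinia enterocolitica, real carriers can all fail it, probably because the database holds too distant a version, while a related species passes. Success with one form of a target does not vouch for another.

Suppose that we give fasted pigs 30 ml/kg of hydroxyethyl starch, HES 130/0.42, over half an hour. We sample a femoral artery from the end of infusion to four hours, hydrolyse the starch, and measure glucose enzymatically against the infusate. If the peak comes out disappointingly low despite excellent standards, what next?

Those standards test a selective detector only on starting material, and material that has diverged from it can be undercounted. Our infusate is the database reference, and circulating starch is the divergent gene. It becomes richer in hydroxyethylated glucose, which the enzyme misses, probably because lightly substituted portions are cleared first. The miss here is partial, so we get a believable number and overstate early elimination.

Drawing blood faster after the pump stops will not help, since most of the change has happened by then. Instead, reassay the hydrolysates and standards with o-toluidine, which counts substituted glucose too. Expect concentrations roughly 15–30% higher at the first sample and on through four hours. Report those, and never rescale the two assays to agree at the peak.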